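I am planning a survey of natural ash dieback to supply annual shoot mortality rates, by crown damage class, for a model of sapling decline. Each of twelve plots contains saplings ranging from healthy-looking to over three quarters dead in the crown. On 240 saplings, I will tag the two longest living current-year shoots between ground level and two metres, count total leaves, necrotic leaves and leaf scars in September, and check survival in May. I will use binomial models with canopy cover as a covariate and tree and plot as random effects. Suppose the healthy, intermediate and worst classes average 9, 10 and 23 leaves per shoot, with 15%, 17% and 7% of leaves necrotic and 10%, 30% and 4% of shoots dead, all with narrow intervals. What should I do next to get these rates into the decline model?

Taken literally, your rates say that a nearly dead sapling has safer shoots than a healthy one. Narrow intervals make chance an unlikely explanation, and having the range of damage within every plot, with canopy cover in the model, makes site differences an unlikely one too. Early shedding could hide diseased leaves, but you have scar counts, and shedding would hardly explain having more than twice as many leaves.

Those leaf totals are informative. Multiplying them by the necrotic fractions gives about 1.4, 1.7 and 1.6 affected leaves per shoot. The worst trees therefore have about as many diseased leaves per shoot as the others, and their low percentage comes from the larger total. Why would a dying tree bear shoots with 23 leaves? Ash that loses its crown commonly produces vigorous basal or epicormic sprouts, which keep adding leaves after ordinary shoots have stopped. Choosing the two longest living shoots below two metres would pick those out almost automatically, while selecting ordinary crown shoots on healthier saplings.

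If so, damage class is confounded with shoot type, and the 4% describes the first winter of the strongest regrowth. Such shoots might survive because they are thicker, or because infection has not yet girdled them by May. Applied to all shoots on a badly damaged tree, that rate would make decline nearly stall in the worst class, and your model would overpredict persistence. Neither random effects nor adjusting for leaf number could recover the mortality of crown shoots you never sampled.

I think regrowth is the likely explanation, although the counts cannot prove it. Before entering the rates, return to the tagged shoots, including the dead ones, and classify each by its attachment as an ordinary crown shoot or a basal or epicormic sprout. Then estimate mortality by type within damage class, treating regrowth separately in the model. If the worst class has few tagged crown shoots, leave that rate unestimated until you have followed a random sample of them for a year.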